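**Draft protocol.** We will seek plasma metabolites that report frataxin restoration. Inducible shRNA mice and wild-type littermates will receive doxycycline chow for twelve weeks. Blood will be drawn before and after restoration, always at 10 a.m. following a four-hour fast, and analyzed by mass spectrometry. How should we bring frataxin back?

**Comments.** Daily metabolic rhythms would be the obvious concern, but fixed sampling times take care of them.

The convenient method, stopping induction, would make restoration coincide with drug clearance. If a compound disturbs metabolism mainly in compromised animals, its departure leaves a signature that survives subtraction of healthy controls.

Because doxycycline impairs mitochondrial protein synthesis, it may do this in frataxin-deficient mice. Your list could then include markers of antibiotic relief. Reports conflict and the interaction is unproven, so check for it by restoring frataxin while the drug continues:

1. Package shRNA-resistant frataxin cDNA in an AAV that reaches the affected tissues.
2. Pilot doses for near-normal expression, rejecting any that overload the heart.
3. Randomize affected mice to restoring or empty vector on unchanged chow, and add a withdrawal group.
4. Pair plasma samples with tissue frataxin measurements at baseline, early in recovery and at about twelve weeks.
5. Advance markers that normalize with the restoring vector, and hold back those that respond only to withdrawal.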